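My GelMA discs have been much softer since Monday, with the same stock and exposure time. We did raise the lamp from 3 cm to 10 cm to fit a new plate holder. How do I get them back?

Raising the lamp is almost certainly the cause, because the discs now get much less light. For a small source, going from 3 cm to 10 cm could cut irradiance about elevenfold. A broad array or focused lamp loses less, so treat that as a rough upper estimate.

The surest fix is to restore the 3 cm between lamp and gel surface, by raising the plate or modifying the holder. That returns you to the conditions behind your earlier data without much revalidation.

If the lamp has to stay, borrow a radiometer suited to its wavelength and measure at gel level at both distances, through any lid or coverslip you normally use. Turn up the output to match the old reading if you can. Otherwise, multiply your exposure time by the old reading divided by the new one. That is only a starting point, since oxygen inhibition matters more in dim light and the same total dose can still give a softer gel.

Without a meter, cure cell-free discs at 2, 4, 8 and 12 times your usual exposure, three or four per condition, alongside a set at 3 cm for the original time. Use one precursor batch, swell them overnight in PBS at 37 °C and choose the shortest exposure that matches the control modulus. If the 3 cm controls are also soft, make fresh photoinitiator and check the lamp's output.

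Longer cures give the discs time to dry and change temperature, so keep them covered and hold the delay before curing constant. If you encapsulate cells, recheck viability and settling, and if matching takes more than about five minutes, a stronger lamp is the better option. Once it works, put the distance and irradiance in the protocol, and flag the discs made since Monday so that they aren't pooled with the rest.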